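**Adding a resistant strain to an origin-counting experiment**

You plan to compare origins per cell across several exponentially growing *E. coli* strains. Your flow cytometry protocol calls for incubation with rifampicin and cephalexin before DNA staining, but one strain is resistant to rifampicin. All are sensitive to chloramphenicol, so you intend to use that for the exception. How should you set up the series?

Test both drugs on the same cultures before allowing both into one comparison. In AS19 and MG1655, chloramphenicol leaves more chromosomes per cell than rifampicin does, probably because initiation carries on for longer. The excess can be around a quarter, enough to give an ordinary strain an apparent replication phenotype. Not every lab gets the same result, so you need a test with your own cells, medium and doses.

1. Grow two or three independent exponential cultures of a strain sensitive to both drugs, ideally the resistant strain's parent.
2. Divide each culture. Give one half rifampicin at 300 µg/ml and the other chloramphenicol at 200 µg/ml. Add cephalexin to both at 36 µg/ml to prevent division.
3. Incubate at 37 °C for at least four hours. Expect the chloramphenicol samples to finish later.
4. Fix, stain and measure all samples alike. Confirm complete runout by looking for discrete peaks and a qPCR origin-to-terminus ratio close to one. Do not take counts from rifampicin samples that strongly overproduce DnaA during treatment, because runout fails in them.
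5. Calculate mean chromosomes per cell by multiplying each peak's chromosome number by its fraction of cells and summing.
6. Compare the paired means against the variation among replicates. Do this even if every histogram looks excellent, since sharp peaks establish that forks finished without revealing when initiation ended.

If you need an absolute origin number, confirm it by an independent method, whichever drug you choose. For the strain comparison, either drug is acceptable when both give discrete peaks and matching means. Otherwise, use a single drug throughout. Rifampicin would normally come first, but your resistant strain rules it out, so put the whole series through chloramphenicol, confirm completion in each strain, and report chromosomes per cell after chloramphenicol runout.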